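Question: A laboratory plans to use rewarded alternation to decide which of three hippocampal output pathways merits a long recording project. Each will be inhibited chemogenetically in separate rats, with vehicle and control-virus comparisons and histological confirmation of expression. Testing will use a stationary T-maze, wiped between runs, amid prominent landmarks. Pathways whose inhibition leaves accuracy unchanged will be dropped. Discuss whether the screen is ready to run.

Model answer: Missed injections are the obvious source of false negatives, but histology will identify them. A subtler weakness is that importance is judged from the output left after one component is disabled. If another mechanism can supply that output, the component's contribution will be underestimated. Pharmacology offers an example in drugs that recruit two enzymes to destroy a protein. A variant unable to recruit one can match the original, probably because more of it builds up in cells and acts through the other.

Here the output is accuracy, and the substitute is probably memory for visual and tactile details of the sample arm. Wiping addresses only odor. A pathway that contributes to spatial memory could thus be discarded, although whether this happens for these three must be tested.

The screen first needs a condition that makes all cues within the maze unreliable. Rats should receive about twelve standard sessions on a symmetrical cross maze blocked into a T, then at least four drug-free sessions in which it is rotated between sample and choice. Turns should vary unpredictably between 90° and 180°, in both directions, while the start and scoring stay fixed to the room. With delays matched near ten seconds, the laboratory should test the virus-by-drug interaction in both conditions before dropping any pathway.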